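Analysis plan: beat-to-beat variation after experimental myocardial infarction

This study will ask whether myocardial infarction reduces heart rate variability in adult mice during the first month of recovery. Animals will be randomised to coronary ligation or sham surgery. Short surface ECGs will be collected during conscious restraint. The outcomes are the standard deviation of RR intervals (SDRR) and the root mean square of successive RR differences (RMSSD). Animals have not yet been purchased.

We will use C57BL/6 × 129 F1 hybrids, provided that they show high baseline variability under our recording conditions. The customary C57BL/6 strain risks a false negative because its variability under restraint has almost no room to decline. Hybrids start about three to four times higher and may fall by 60–80%, ending at much the same level.

**Animals.** We will purchase B6129SF1/J mice of both sexes, aged three to six months. Pure 129 mice are excluded because of their tendency to ventricular rupture.

**Baseline check.** Because results are inconsistent between laboratories, we will first record ten-minute ECGs from hybrids and a few C57BL/6 mice after the planned acclimatisation. Surgery will proceed only if hybrid variability is severalfold higher.

**Autonomic check.** Both backgrounds will be recorded before and ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg). The criterion is disappearance of the strain difference. Lower RMSSD alone is insufficient, as blockade approximately halves it in both.

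**Sample size.** For 80% power at a two-sided 5% level, each group needs approximately n = 16 × (s/d)² survivors, where s is the pilot's between-animal standard deviation and d is the difference sought. We will set d conservatively at 40% of baseline, because the expected fall rests on limited evidence and is unconfirmed in purchased hybrids against shams.

**Attrition.** About half of infarcted hybrids are expected to die. We will order 2.5 males or two females per required survivor, add shams, and revise these allowances from our own losses.

**Comparisons.** Infarcted and sham groups will be compared on days 3, 7, 14 and 28, accounting for repeated measurements. Day 1 is omitted because surgery and buprenorphine confound it.

**Interpretation.** Stable heart rate will not be taken to mean stable autonomic tone, since chronic infarction slows the heart intrinsically and may mask sympathetic drive.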